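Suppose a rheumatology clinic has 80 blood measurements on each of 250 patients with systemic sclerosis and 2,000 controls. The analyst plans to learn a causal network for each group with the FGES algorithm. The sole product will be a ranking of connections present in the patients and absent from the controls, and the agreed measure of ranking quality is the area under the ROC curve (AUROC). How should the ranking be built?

The customary approach is to cut the larger group down to the size of the smaller. That deserves a second thought when the target is edges unique to the larger group, because bootstrapping both groups at full size then gives an equal or better AUROC. Here, however, the clinic wants only edges unique to the smaller group. In that direction size matching ties or wins, so the custom is sound.

1. Draw 250 patients with replacement and fit FGES. Repeat many times, say 200.
2. Draw 250 of the 2,000 controls without replacement and fit FGES with the same settings. Repeat equally often, taking a fresh subset each time.
3. For each edge, calculate the fraction of patient graphs and the fraction of control graphs that contain it.
4. Subtract the control fraction from the patient fraction.
5. Sort the edges from highest to lowest. Scores near 1 mark edges found consistently in patients and seldom in controls.

Do not skip the repetition. Comparing a single graph from each group almost always gives a worse AUROC, though that metric does favor graded scores over yes-or-no answers.

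Matching improves AUROC in this direction on biomedical data with artificially introduced differences. Its advantage has not been established for separate real populations, so rehearse the analysis. Split the controls eight to one and shuffle a few variables across people in each part, choosing different variables for the two parts. Make two reference graphs by shuffling each set of variables in the full control data and fitting FGES. Score matching and full-size bootstrapping on the edges found only in the small part's reference, then compare them on similar simulated data with 250 and 2,000 records.

Unless that rehearsal clearly disagrees, subsample the controls to 250 as usual and report the ranking from step 5.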